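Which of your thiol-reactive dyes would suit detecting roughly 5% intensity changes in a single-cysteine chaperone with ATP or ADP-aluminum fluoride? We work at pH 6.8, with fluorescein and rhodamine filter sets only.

I would try tetramethylrhodamine-5-maleimide first. It suits your rhodamine filters, is photostable and essentially insensitive to pH around 6.8, and often responds to nearby protein movements. Choose the single isomer, since mixed isomers can respond differently. No dye guarantees a change at a given cysteine, so test a small batch.

For the fluorescein channel, BODIPY FL maleimide is a good second candidate, especially with a tryptophan nearby to quench it. Alexa Fluor 488 maleimide is better if your chaperone binds hydrophobic dyes or aggregates, although it may respond less. Avoid fluorescein itself, because at pH 6.8 a shift of 0.1 unit can mimic your whole signal.

Remove any DTT, then label 20 to 50 µM protein with a two- to fivefold excess of dye at pH 7 for one to two hours at room temperature in the dark. Quench with DTT, remove free dye by gel filtration and confirm that ATPase activity survives. In an oligomer, neighboring rhodamines can quench each other, so compare light and full labeling.

To resolve 5%, record continuously in one thermostatted sample, keep additions below 1% of the volume and subtract a matched buffer addition. Neutralize your nucleotide stocks, and start with 1 mM MgADP, 5 mM NaF and 0.2 mM AlCl3. Repeating the additions with thiol-quenched free dye will reveal direct effects on the fluorophore.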